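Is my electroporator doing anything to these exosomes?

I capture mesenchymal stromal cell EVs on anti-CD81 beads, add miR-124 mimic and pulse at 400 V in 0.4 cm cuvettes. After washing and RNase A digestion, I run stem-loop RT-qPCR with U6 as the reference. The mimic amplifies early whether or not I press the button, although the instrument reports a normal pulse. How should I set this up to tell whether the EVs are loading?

The signal from bead-bound EVs is the sum of mimic inside vesicles (L) and background (B), much of it mimic clinging to beads, where it partly escapes RNase. Pulsed over unpulsed is about (L + B)/B, so a large B conceals real loading. More enzyme barely helps, and repeated washing loses EVs. The key is step 1.

1. **Block before adding mimic.** Suspend washed EV-beads in half your final electroporation buffer volume, add poly(A) carrier to 25 µg/mL, and wait 5 minutes at room temperature. Leave it in. Stem-loop TaqMan is unaffected, though poly(A)-tailing assays need checking.
2. Top up the buffer and bring the mimic to 10 ng/µL.
3. Try 0, 400 and 1,200 V, which give 0, 1 and 3 kV/cm across your gap. The highest is likely to load best, but that expectation comes from 0.2 cm cuvettes. Keep pulses brief and check buffer alone for arcing.
4. Move samples promptly into 5 mM EDTA and chill on ice for 45 minutes.
5. Wash once on the magnet with Tris-EDTA containing 200 µg/mL RNase A, then rotate in a fresh portion for 20 minutes at room temperature.
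6. Optionally, store in that solution at −20 °C for three days to reduce background further. Try split samples first, as you may lose about half the U6.
7. For identically blocked and stored samples, divide E^ΔCt for miR-124 by E^ΔCt for U6. Here E is each assay's amplification factor per cycle, and ΔCt is unpulsed minus pulsed.

The values are only starting points, so verify that blocking delays the unpulsed Ct and that enrichment follows field strength. Beads without EVs, normalised to a spike-in, give a high estimate of adsorption. Signal surviving detergent plus nuclease suggests aggregates or residual background. Expect cleaner measurement from blocking, with no extra uptake. Elution and activity in cells remain unestablished.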